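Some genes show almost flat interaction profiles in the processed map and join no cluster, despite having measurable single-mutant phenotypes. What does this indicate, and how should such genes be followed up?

Most often it means the screen lacked the partners or conditions that matter for those genes. A single-mutant phenotype doesn't guarantee interactions within your panel, and a paralog may buffer part of the function.

However, genes with fitness defects usually interact widely, so check the unprocessed data first. Many missing values replaced by zeros or averages will flatten a profile, as will growth near the detection limit. If the mutant grew unexpectedly well in the screen, suspect a suppressor, wrong strain or weak knockdown, and rebuild it.

If the profile is well measured and reproducibly flat, rescreen against a broader library under a condition that strengthens the phenotype, removing any paralog too. Where the phenotype isn't growth, score it directly, or place the gene through localization and binding partners.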